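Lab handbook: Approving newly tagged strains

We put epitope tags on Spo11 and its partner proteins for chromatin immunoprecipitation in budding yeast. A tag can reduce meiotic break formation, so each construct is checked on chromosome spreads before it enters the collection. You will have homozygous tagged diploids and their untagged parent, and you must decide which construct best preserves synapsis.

The customary shortcut is to collect nuclei by ndt80Δ arrest, but a long arrest could let a damaging tag pass. Weakened Spo11 probably keeps cutting while cells wait. Some defective strains then synapse in nearly every nucleus and others hardly improve, so even the order of constructs is unreliable. The effect of a brief SK1 arrest is unknown.

1. Keep NDT80 intact in isogenic strains, so that no construct gets artificially extended time.
2. Sporulate at the temperature planned for immunoprecipitation, because weak alleles are often cold sensitive.
3. Pilot each strain and harvest when Red1-positive nuclei and synapsis peak, since timing can differ.
4. Stain Red1 and Zip1, and choose at least 100 nuclei by Red1 alone. This identifies prophase without prolonging it.
5. Report the fraction with two or more Zip1 lines, because a single line may be a polycomplex. Also report the share of those with lines throughout.
6. Before approving a tag, confirm the order at adjacent time points, so that a delay is not mistaken for failure.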